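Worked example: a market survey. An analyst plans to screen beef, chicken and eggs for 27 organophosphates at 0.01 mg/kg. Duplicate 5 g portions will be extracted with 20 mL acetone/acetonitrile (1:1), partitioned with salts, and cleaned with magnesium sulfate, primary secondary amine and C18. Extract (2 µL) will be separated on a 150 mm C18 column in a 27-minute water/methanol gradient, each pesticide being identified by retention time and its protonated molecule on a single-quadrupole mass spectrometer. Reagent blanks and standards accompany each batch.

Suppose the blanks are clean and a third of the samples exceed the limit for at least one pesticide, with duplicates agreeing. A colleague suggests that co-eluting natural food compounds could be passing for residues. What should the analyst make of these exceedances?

The analyst should treat the exceedances as unconfirmed screening hits. Many could be false, and none should be reported as a violation on this evidence.

The colleague's explanation requires a food compound to elute near a pesticide and give an ion of the same nominal mass. With this method, that is easy. A single quadrupole separates ions only to about one mass unit, and monitoring just the protonated molecule provides no fragment or ion ratio to check identity. Meat and egg extracts still contain a great many compounds after clean-up, each with its own isotope peaks, adducts and fragments, and a 27-minute gradient cannot separate them all from 27 targets.

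Very little interference is needed. At 0.01 mg/kg, a 5 g portion holds 50 ng of pesticide, giving roughly 2.5 ng/mL in the extract, or 5 pg per injection. Even a minor ion from a natural constituent could exceed that signal.

The controls do not settle the matter. Reagent blanks contain no food, so they stay clean when the food is the source. Duplicates agree because both portions contain the same natural compounds. Standards show where a pesticide elutes, but not that it is the only thing eluting there. An exceedance rate of one third is also surprisingly high for organophosphates in retail meat and eggs. If the same apparent pesticide recurs in most samples of one food, interference becomes more likely still.

The analyst should rerun the positive extracts by LC-MS/MS, requiring two transitions with retention time and ion ratio matching the standard, or by high-resolution MS with a confirming fragment. Residue-free beef, chicken and egg should be run both unspiked and spiked at the limit, with matrix-matched calibration for quantification. Only residues that pass those identity checks and still exceed 0.01 mg/kg count as exceedances.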